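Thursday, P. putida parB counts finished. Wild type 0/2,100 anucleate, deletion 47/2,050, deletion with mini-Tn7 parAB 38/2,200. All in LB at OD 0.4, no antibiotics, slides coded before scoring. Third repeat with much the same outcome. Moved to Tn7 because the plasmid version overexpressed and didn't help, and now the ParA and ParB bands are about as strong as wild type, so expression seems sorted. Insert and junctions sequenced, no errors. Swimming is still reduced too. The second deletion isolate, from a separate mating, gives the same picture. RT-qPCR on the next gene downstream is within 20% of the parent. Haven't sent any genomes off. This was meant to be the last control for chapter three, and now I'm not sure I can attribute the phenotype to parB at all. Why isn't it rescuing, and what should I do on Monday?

My best bet is that the strain has the wrong balance or timing of ParA and ParB, so parB may well still be responsible. If native parA is intact, Tn7 adds a second copy. Normal bands don't guarantee rescue, because a blot averages over cells and misses small imbalances. In P. aeruginosa, added copies can leave segregation and swimming defective where native repair restores both, though the mechanism is uncertain and P. putida may differ.

A cis effect comes next: the deletion could remove a parS site or disturb neighboring sequence in both isolates. A mutation shared through the parent is also possible, while downstream polarity looks unlikely.

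On Monday I'd start restoring parB at its native locus by allelic exchange in both isolates. Judge rescue after a sequence-confirmed second crossover, since the integrant may stay defective. I'd also check the deletion boundaries and blot a dilution series, since twofold differences hide easily.

If repair restores segregation and swimming, the deletion is responsible, and an early stop allele can test ParB itself. If not, send both isolates, the parent and the Tn7 strain for genome sequencing and chase the variants.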